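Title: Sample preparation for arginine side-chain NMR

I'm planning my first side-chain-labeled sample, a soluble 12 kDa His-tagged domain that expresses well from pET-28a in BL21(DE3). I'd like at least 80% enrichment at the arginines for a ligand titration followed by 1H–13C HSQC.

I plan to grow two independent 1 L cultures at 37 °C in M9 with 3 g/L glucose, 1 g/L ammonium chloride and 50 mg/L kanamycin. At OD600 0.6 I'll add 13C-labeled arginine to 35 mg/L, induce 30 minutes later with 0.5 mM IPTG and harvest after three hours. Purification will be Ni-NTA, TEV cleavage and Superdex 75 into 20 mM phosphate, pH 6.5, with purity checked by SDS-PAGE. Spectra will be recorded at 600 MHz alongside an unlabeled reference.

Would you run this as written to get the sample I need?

Enrichment depends on labeled arginine remaining available throughout expression, because BL21(DE3) can make its own from unlabeled glucose. Using a prototroph is not itself a flaw. External arginine is readily imported and inhibits the first enzyme of its biosynthesis, and 30 minutes should allow the internal pool to turn over. That protection disappears, however, once the supplement runs low.

A rough budget shows how close the supply is to demand. The addition provides about 0.16 to 0.2 mmol per liter, depending on the salt and labeling pattern. Growth from OD600 0.6 to around 2 would add roughly 0.5 to 0.6 g of dry cells, containing about 0.15 mmol of arginine. Most of the label would thus be needed for new protein alone, largely host protein, before allowing for polyamine synthesis or an arginine-rich target. Consumption also starts before induction. Any domain made after depletion would be mostly unlabeled, and residual biosynthesis could dilute the label even earlier. Transcriptional repression of this pathway is also relatively weak in B strains.

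Scrambling is less concerning, since the main arginine catabolic pathway is induced by nitrogen limitation, and the ammonium supplied should cover this growth. Leaky expression before labeling should contribute little from pET-28a in glucose. Phosphate at pH 6.5 suits carbon-bound protons, and a 12 kDa domain is comfortable at 600 MHz. However, neither SDS-PAGE nor a visible HSQC signal would establish 80% incorporation, as a half-labeled sample could still give convincing peaks.

As written, the preparation has a real risk of missing the enrichment target, although the rough budget makes failure plausible rather than certain. The one change is to raise labeled arginine to about 150 to 200 mg/L, added at the same point. The one precaution is to measure incorporation by intact mass against the unlabeled reference, or by peptide masses if the shift is small, before starting the titration. With that margin, reaching 80% is likely.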